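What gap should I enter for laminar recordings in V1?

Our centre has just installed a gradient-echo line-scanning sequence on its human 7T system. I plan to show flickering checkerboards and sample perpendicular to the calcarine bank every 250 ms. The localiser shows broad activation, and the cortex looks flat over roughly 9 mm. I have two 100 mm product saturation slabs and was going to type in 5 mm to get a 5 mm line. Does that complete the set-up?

Best answer: No, because that line could be several times wider than you intend. A slab's edge blurs over a distance that scales roughly as thickness divided by time-bandwidth product. Tissue inside the displayed slab still contributes, and without phase encoding it mixes into your layers.

Some installations get around 7–9 mm from a +4 mm gap, whereas others must overlap the slabs to do so. The reasons are not established, so calibrate yours.

1. Put the slab centres at ±(T + G)/2, where T is thickness and G is the signed gap. Your +5 mm means ±52.5 mm, while a 4 mm overlap means ±48 mm.
2. Acquire phase-encoded images with your functional timing, including one without saturation.
3. Start at +5 or +6 mm and lower G stepwise. Enter overlap only while enough centre signal remains. Even a small positive gap can cost about a third of it.
4. Average about ten cross-line profiles per setting. Measure full width at half maximum (FWHM) and centre signal relative to the reference.
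5. Calculate leakage as outside signal divided by total signal, against both the FWHM and your intended 5 mm. The FWHM version alone makes broad lines look clean.
6. Fix the narrowest setting with adequate temporal SNR and report its measured width.

Expect about 6–9 mm, which may suit your flat, broadly activated patch. Squeezing product slabs to a 4 mm line causes heavy signal loss.

Reaching about 4 mm takes four programmed Shinnar–Le Roux bands. Set two sharp ones 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). Add two outer ones (120 mm, product 2.7, 3.8 ms, 120°), keeping their soft edges clear of the line. Use root flipping to lower peak RF power, and keep your TR, since SAR becomes limiting near 200 ms.

Either way, inspect a saturated, phase-encoded image every session for width, centring and residual fat.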